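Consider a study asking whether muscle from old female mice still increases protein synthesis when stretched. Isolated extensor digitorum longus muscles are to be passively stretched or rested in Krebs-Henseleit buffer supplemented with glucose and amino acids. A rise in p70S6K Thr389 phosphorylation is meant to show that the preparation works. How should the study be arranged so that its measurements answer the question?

A quick reading would blame age for flat synthesis beside a strong blot. Yet muscle from young males gives that very pattern in supplemented buffer, and increases both measures in high-glucose DMEM.

Consider where the numbers come from. With ³H-phenylalanine, protein-bound counts per milligram, C, are approximately k × S × t, where k is the synthesis rate, S is the precursor's specific activity and t is the labeling time. With S and t equal, C(stretched)/C(rested) estimates k(stretched)/k(rested). The blot instead counts phosphorylated p70S6K. It rises in either medium, so it cannot predict whether that ratio will detectably exceed one.

It follows that the ratio must be measured in a bath able to reveal a response. Use DMEM at 37 °C with 95% O₂ and 5% CO₂, refreshed half-hourly. Stretch one muscle per mouse intermittently by 15%, rest the other, and label both from 60 to 90 minutes.

The medium effect is established only in young males, so include them as positive controls. If they fail to respond, troubleshoot the assay. If they respond, judge the old females by their own incorporation ratios.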